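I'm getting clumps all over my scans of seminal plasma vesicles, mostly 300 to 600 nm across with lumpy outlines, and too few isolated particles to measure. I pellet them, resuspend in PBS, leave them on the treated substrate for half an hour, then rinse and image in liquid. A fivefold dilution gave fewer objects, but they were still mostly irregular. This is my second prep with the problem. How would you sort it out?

My best bet is that the clumps form during pelleting, so I would take that step out. Ultracentrifugation packs vesicles together with seminal proteins, and the aggregates often survive resuspension. Getting fewer but equally irregular objects on dilution suggests they are already in the tube.

For the next prep, let the semen liquefy fully, about 30 minutes at 37 °C, and clear it before any freezing. Spin at about 1,000 g for 10 minutes, then 10,000 to 12,000 g for 30 minutes, accepting some loss of larger vesicles. Load 0.5 mL of supernatant onto a 10 mL size exclusion column in filtered PBS and image the early vesicle fractions fresh. Seminal plasma is rich in vesicles, so try neat, tenfold and hundredfold dilutions before concentrating anything. If you have no column, spin onto an iodixanol cushion and wash out the medium by gentle ultrafiltration.

The second possibility is residual semenogelin or other protein binding the vesicles together, especially if the sample was stringy or slow to liquefy. Full liquefaction, diluting about fivefold before clearing and the column should all help. Less likely is debris or shedding from the substrate coating, which calls for a fresh, thoroughly rinsed surface.

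To separate these in an afternoon, image a PBS-only substrate, your current prep and a column fraction of the same starting material that has never been pelleted. Clumps on the blank implicate the coating or buffer. Clumps only in the pelleted sample implicate the spin, while clumps in both preps point to protein or earlier freezing. DLS or NTA, if available, can confirm aggregates in suspension.

To rescue what you have, pipette gently, spin at 10,000 g for 10 minutes and deposit the top of the supernatant. A low-binding 0.22 µm filter is the fallback, though it biases the sizes. Avoid sonication, which can remodel vesicles. If you must keep pelleting, let the pellet soak in PBS overnight at 4 °C before resuspending it.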